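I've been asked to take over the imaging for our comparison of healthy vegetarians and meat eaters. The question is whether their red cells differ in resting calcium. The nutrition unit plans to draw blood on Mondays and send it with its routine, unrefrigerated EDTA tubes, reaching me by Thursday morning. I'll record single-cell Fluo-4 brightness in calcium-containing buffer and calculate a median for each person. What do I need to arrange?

The transport needs changing first. Three days at room temperature in EDTA lifts the resting signal of healthy red cells, and heparin does the same. I could end up comparing stored cells that no longer reflect either diet, without knowing whether the extra light came from calcium or from dye behavior.

I'll request full 9 mL citrate-phosphate-dextrose-adenine (CPDA) tubes, kept at 4°C and delivered in time to image within 72 hours.

Is that certain to work? No. It preserves the reading in healthy blood under simulated transport, but laboratories report differing results, and our actual courier is another matter.

So I'll store both CPDA and heparin blood from several volunteers at 4°C and 22°C for the expected delay, with occasional shaking. Then I'll image it alongside new heparin draws from those volunteers, prepared identically that session. I need near-fresh hemolysis and a signal shift, counting scatter, well below the dietary difference we're seeking.

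Cold CPDA is my choice if it passes. Failing that, I'll take a condition that does, or arrange draws here.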